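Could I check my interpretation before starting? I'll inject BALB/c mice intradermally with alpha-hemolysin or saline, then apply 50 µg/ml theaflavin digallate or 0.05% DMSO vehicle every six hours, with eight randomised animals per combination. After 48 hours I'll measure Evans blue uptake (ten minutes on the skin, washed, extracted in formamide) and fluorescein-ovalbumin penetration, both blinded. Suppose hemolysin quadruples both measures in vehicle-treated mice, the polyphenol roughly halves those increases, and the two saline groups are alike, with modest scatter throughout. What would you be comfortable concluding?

Both of your assays ask how easily something gets into skin from outside. An intact epidermis largely excludes Evans blue, so the dye remaining after washing reflects breaks in that barrier, and fluorescein-ovalbumin asks the same question for a protein of about 45 kDa. Alpha-hemolysin injures keratinocytes and promotes cleavage of their E-cadherin junctions, so a rise in both measures makes sense.

Since permeability is the readout, I do pause over DMSO, which is a penetration enhancer. However, that effect generally takes concentrations of tens of percent, and yours is 0.05%, roughly a thousand times lower. A 100 µl application would contain only about 0.05 µl of DMSO, so eight or so doses pose no realistic threat to the skin or the mouse. The saline and hemolysin controls also receive the same vehicle on the same schedule, so it cannot account for the fourfold difference between them, and it is the matched comparison for the polyphenol. I would leave the vehicle as it is.

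The similar saline groups tell you that theaflavin digallate has no evident effect on baseline permeability or on the tracer readings in healthy skin. Agreement between two different tracers, with randomisation, blinding and modest scatter across eight animals per group, makes the pattern convincing.

I would be comfortable concluding that alpha-hemolysin impairs the skin barrier in these mice and that topical theaflavin digallate substantially, though incompletely, protects against that damage at 48 hours. Taking the saline value as 1, hemolysin raises permeability to about 4, and treatment holds it to about 2.5. Report that as roughly a 50% reduction in the toxin-induced increase, with confidence intervals and the toxin-by-treatment interaction from a two-way analysis for each measure.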